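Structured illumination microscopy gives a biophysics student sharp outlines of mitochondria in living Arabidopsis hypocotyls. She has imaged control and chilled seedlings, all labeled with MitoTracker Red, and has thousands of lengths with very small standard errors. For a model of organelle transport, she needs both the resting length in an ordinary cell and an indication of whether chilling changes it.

Follow an organelle through the experiment. It starts with length L. Staining multiplies its physical length by a, and outlining the dye signal contributes another factor, c. The recorded length is therefore D = L × a × c.

Sharper optics may bring c toward one, but cannot undo a. Repetition only makes D more precise. Because MitoTracker Red can make Arabidopsis mitochondria look larger and longer than protein markers do, D cannot stand in for L.

It follows that the model's resting length should come from unstained plants expressing a matrix fluorescent protein, checked against an outer membrane reporter.

The factors are poorly documented, so she must estimate them locally. For a, she handles stained and mock-stained reporter seedlings identically, measures the reporter channel, and divides the stained group's mean of seedling medians by the mock group's. Percentage bias is 100 × (a − 1), with uncertainty calculated across seedlings. Comparing channels within stained cells probes only c, since both contain a.

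In the chilled-to-control ratio, the factors cancel if chilling leaves them unchanged. A strong response can thus remain visible with dye, although a reporter should confirm its size.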